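Ten minutes with 50 µM biotin lets the enzyme UltraID tag neighbouring proteins in cell lines. Primary T cells can show nothing after that pulse, possibly because their own enzymes compete for biotin, yet they label with tenfold more for hours. Conditions set for a ready responder can hide a reluctant one.

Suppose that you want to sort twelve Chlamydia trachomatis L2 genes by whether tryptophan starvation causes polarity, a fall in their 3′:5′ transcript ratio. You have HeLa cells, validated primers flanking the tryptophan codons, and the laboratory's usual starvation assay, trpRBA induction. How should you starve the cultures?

Letting one sensitive response set the treatment for twelve others risks leaving them below threshold.

- The brief pulse corresponds to tryptophan-free medium.
- The cell lines correspond to easily induced trpRBA.
- The T cells correspond to genes wrongly classed as unaffected, probably because too much tRNA stays charged.

Unlike biotin, tryptophan omission can't be increased, so you need another agent. Medium alone can induce trpRBA about 100-fold and cause persistence without polarizing ytgCR, which harsher treatment does polarize. Those markers cannot validate your negatives. Use 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours after infection, and score the genes only if the known polarity indicator ytgD:ytgA falls against replete and vehicle controls.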